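A microbiologist would suppose that one medium gives soil bacteria an equal chance to make iron-binding compounds. But I read that strains favour different carbon sources, so a prolific producer on glucose can make almost nothing on succinate.

Enzymes that digest plant cell walls get misjudged too. Inject several pectate lyases into leaves in one neutral buffer, and an acid-loving one barely softens the tissue. In each case, uniform treatment rewards whichever candidate it happens to suit.

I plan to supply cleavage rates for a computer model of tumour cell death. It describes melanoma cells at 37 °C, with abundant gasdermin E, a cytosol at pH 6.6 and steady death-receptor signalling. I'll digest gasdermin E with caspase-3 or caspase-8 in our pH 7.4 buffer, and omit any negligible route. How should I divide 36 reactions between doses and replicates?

The caspases are my strains, and the buffer is my succinate. Replication would only sharpen an underestimate and might persuade me to delete a real route. Caspase-8 cuts gasdermin E at caspase-3's site, Asp270, poorly in ordinary buffer and considerably better at pH 6.5, apparently bypassing caspase-3 in acidified cells. The reason is unknown, and there are only blots to go on.

So I'll spend the reactions on triplicates of each enzyme and an enzyme-free control at pH 7.4, 7.0, 6.6 and 6.5, with 2 µM substrate and 100 nM enzyme. I'll sample over time and give the model the pH 6.6 rates, wherever each enzyme's optimum lies.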